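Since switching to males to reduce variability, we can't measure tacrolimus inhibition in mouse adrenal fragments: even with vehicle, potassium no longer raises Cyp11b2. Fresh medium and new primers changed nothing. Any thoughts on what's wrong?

My best bet is the switch itself, so go back to females. Raising potassium from 3 to 5 mM for 90 minutes roughly doubles Cyp11b2 in female fragments, but males can show no induction, leaving tacrolimus nothing to inhibit. This may vary with strain and stimulus, so run both sexes side by side, with and without potassium, measuring Cyp11b2, Nr4a2 and medium aldosterone.

1. If only females respond, stay with them. If you need males, try 8 to 12 mM potassium over 2 to 24 hours, with females as positive controls.
2. If basal Cyp11b2 is already high compared with your old Cts, induction may be masked. Rest fragments longer, and check for fighting or changed chow. Overnight potassium-deficient chow may help, though its benefit is untested.
3. If neither sex responds, suspect the preparation. Check glomerulosa content with Dab2, preserve the capsule, and shorten dissection. A response to 100 nM angiotensin II would point to your KCl stock instead.

Hold the tacrolimus until induction is back, and report any sex difference.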